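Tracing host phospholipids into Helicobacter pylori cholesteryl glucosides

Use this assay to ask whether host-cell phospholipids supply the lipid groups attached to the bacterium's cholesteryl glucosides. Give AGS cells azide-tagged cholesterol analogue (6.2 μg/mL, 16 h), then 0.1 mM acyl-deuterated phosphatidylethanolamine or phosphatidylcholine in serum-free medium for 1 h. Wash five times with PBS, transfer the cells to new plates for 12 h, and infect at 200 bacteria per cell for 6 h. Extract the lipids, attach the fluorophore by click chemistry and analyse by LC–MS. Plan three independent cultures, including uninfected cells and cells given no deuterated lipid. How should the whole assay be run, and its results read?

Sterol glycolipid methods often assume alkali-stable analytes and remove phospholipids by hydrolysis. The acyl and phosphatidyl glucosides sought here contain esters, so extraction must be neutral, as with chloroform–methanol. Click chemistry itself preserves them.

Tracer adhering to plastic could feed bacteria directly, but five washes, replating and a 12 h chase should make that contribution minor. Host remodelling during the chase is likelier. It can move deuterated chains between lipids, which limits identification of the immediate donor, but those chains still reach the bacteria through the host.

The assay can run as planned. After infection, extract cells and bacteria together, couple the alkyne fluorophore with copper(I), and identify tagged glucoside, acyl glucoside and phosphatidyl glucoside by accurate mass and fragmentation, allowing for slightly earlier elution of deuterated species. Calculate each species' deuterated fraction in all three cultures. Acyl and phosphatidyl products carrying the expected mass shift, absent from both controls, show that host phospholipids supply their chains. The unmodified glucoside should not shift. Retention of both labelled chains supports transfer of an intact phosphatidyl group. Measure host phospholipid enrichment before comparing the two tracers or interpreting a negative result.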